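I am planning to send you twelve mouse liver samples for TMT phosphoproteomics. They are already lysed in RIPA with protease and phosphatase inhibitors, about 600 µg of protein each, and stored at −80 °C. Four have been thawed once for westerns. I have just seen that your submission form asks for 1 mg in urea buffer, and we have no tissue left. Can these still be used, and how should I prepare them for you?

Yes, these should be usable. RIPA detergents interfere with digestion and mass spectrometry, but they can be removed by SP3, S-Trap or precipitation before digestion. Because TMT samples are usually pooled before phosphopeptide enrichment, about 200 to 300 µg each is normally enough for a global analysis. Deep phosphotyrosine coverage needs more material, so flag it if that is your aim.

One thaw with inhibitors present is unlikely to matter much if the tubes stayed cold. The main concern is whether those four all belong to one experimental group, since a handling effect could then look like biology.

1. Leave the lysates in RIPA at −80 °C. Please don't add urea or precipitate them yourself, as cleanup is best done on all twelve together.
2. Send the existing tubes without thawing them again. If you need some for validation westerns, ask on the form for about 50 µg of each to be set aside at processing.
3. List each sample's ID, group, approximate volume, concentration and protein assay method. Detergents can distort a standard Bradford, so request a BCA measurement at thawing if that is what you used.
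4. Give the full buffer recipe, including inhibitors, and say whether the lysates were cleared or looked fatty. Flag any containing loading buffer, as that affects quantification and cleanup.
5. Identify the four thawed samples, with roughly how long they were out and how much remains.
6. Ship on plenty of dry ice early in the week, with "RIPA, about 600 µg, no further tissue" on the form so that the change from the standard protocol is clear before work starts.

All twelve fit in one TMTpro set, using equal protein from each, so if one is a little short the input can be lowered across the board. If the thawed four are spread across groups, thaw history can be included in the analysis. If they make up one group, the experiment is still worth running, but treat any broad loss of phosphorylation in that group cautiously.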